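DNA of the right length looks like proof that a copying enzyme has jumped to the intended template. It can be nothing of the kind. A reverse transcriptase may hop onto another copy of its original template, and those products swell the same gel band.

Imaging specialists can be similarly fooled. In mouse lumbar spinal cord, a spectral peak customarily labelled myo-inositol is probably mostly glycine, whose signal falls in almost the same place. Whenever two substances share an address, the familiar resident tends to be credited with both.

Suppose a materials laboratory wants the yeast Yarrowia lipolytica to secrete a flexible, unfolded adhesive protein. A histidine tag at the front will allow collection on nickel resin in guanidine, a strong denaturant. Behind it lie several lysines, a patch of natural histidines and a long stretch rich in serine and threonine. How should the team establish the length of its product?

A gel offers just one address per molecule. Cutting a protein speeds it up, while attached sugars slow it down, so a sugary scrap could be accepted as the complete adhesive.

In another yeast, Pichia, sugars on serine and threonine can make a fragment appear twice as heavy as its intact parent should be. That fragment can cling to nickel in guanidine with no tag, probably using its own histidines. Whether Yarrowia's product does so needs testing. The team should tag versions at opposite ends, probe for each tag, and read the first residues of every major band by Edman sequencing. Even the highest band should be called complete only when both ends are accounted for.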